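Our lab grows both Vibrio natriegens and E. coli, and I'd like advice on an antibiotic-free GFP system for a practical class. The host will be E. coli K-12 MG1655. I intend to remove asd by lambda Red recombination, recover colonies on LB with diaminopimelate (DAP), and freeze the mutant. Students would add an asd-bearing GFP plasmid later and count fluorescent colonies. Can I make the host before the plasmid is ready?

Yes. That order is a problem in V. natriegens, where limited evidence from one strain shows that deleting the last active asd or aspartate kinase gene gives no mutants even with DAP supplied. Your host is laboratory E. coli, whose asd mutants grow on added DAP, so you don't need to supply the gene beforehand.

Make the deletion on DAP medium, confirm it by PCR, and check that growth depends on DAP. Then freeze the strain and let the students select their transformants on plain LB.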